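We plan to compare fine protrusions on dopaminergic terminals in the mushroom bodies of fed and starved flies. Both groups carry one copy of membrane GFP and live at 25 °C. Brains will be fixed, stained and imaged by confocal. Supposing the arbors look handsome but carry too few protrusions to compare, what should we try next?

Your smallest structures must survive a treatment before you ever see them. Preparation can keep an object's outline while removing its finest parts, probably because slender membranes are hard to stabilise. If your fixative does this, counts will be low and an effect of hunger could vanish.

That is only a suspicion for your neurons. In the fly's s-LNv clock neurons, however, boutons bear numerous filopodia that fixation removes, and neither antibody amplification nor super-resolution recovers them.

So try unfixed brains next. Dissect one at a time in saline, settle it on poly-lysine-coated glass, and image native GFP within about 15 minutes. Keep reporter and temperature matched, since either may affect remodelling. Then fix and reimage the same terminals in both groups. If fixed counts fall short of live ones, collect your data live.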